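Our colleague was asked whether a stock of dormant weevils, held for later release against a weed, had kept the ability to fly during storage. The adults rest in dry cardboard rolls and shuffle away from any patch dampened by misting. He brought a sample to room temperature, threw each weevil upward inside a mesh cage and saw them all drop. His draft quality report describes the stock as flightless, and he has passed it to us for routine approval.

Throwing the insects is what most people would try first, but it only detects those willing to respond. Dormant adults may ignore a throw despite having functional wings and muscles. The report should therefore wait for a test that gives them a motive. Their retreat from damp cardboard suggests one, and it is more promising than food or light, which dormant beetles may disregard.

He should put an earthen tile in a plastic tray and fill the tray until half the tile is under water. The part left exposed needs to be wet and completely cut off from the sides. A weevil seeking dry footing must then fly to reach it.

This technique has only qualitative backing, from one tropical darkling beetle, so he must check that it transfers. He should try separate lots of dormant weevils with the tile and with throwing, accepting flight in either as evidence of ability. If they sit contentedly on the wet surface or paddle across, he needs another stimulus. The same preliminary run should supply a time limit, since none is established. He should allow a generous margin after the last takeoff, then standardize that limit, the water level and the testing hour.

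For the assessment itself, he should draw about 20 weevils at random and leave them on the tile inside the cage. Those that fly off are able to fly, those remaining have shown no flight, and those in the water get their own column. Testing one at a time will prevent them from triggering each other if he needs independent scores. He should report fliers over total tested each month, continuing past arousal.

Another blank result would call for checking the rig with active weevils and trying a different escape cue. Muscle loss is possible, but he must dissect before asserting it. Even a positive result certifies only takeoff, and some capable weevils may go uncounted.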